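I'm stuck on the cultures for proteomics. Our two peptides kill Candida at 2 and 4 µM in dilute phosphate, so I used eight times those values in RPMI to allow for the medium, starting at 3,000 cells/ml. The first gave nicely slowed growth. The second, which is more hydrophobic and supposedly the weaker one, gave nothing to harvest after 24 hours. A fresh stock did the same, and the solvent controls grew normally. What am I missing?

Your second peptide is probably the stronger one in RPMI, so the eightfold allowance overdosed it. Salts suppress largely electrostatic binding, while more hydrophobic peptides often tolerate them. With only 3,000 cells/ml and 24 hours of exposure, a salt-tolerant peptide may stop growth even at its buffer killing concentration. You also gave it twice as much, 32 versus 16 µM.

Run twofold dilutions of both in RPMI, from 64 down to 0.25 µM, with your intended inoculum and harvest time. The second may need only 1 to 2 µM, but that is a guess until you have the curve. Choose separate doses giving equal inhibition, say 30 to 50%, and confirm in one flask, since peptide adsorption changes with the vessel.

If the window is too narrow, grow cells to about a million per ml, retitrate and treat for two to four hours. That gives more protein and avoids profiling regrown survivors.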